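Anything that turns over can be gained and lost again before it is measured. Non-growing yeast given only labelled formate incorporate it within hours, but can lose label by the third day, probably as starvation releases older carbon. A weak final signal therefore says little about initial uptake.

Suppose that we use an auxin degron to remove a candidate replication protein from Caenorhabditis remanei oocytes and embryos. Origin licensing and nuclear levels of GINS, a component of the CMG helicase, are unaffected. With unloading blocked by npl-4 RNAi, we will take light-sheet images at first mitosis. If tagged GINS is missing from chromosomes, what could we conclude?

This design records what survives, so it confounds failure to form with subsequent loss. GINS recruitment resembles the yeast's early labelling, and mitosis the third-day harvest. In C. elegans, removing the activator SLD-2 also depletes mitotic CMG, possibly because inactive helicase is short-lived. The same could happen here, earning an activator the wrong title.

Conclude only that assembly or activation may be defective, and distinguish them as follows.

1. Omit npl-4 RNAi, and film GINS and histone in the female pronucleus from the end of meiosis II.
2. Validate this C. elegans readout in C. remanei. Depleting CDC-45 or SLD-2 should prolong condensation, with chromosomal GINS only after SLD-2 depletion.
3. If so, remove the candidate and compare GINS on condensed chromosomes with the nucleoplasm.
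4. Where decondensation is delayed, read absent GINS as failed assembly, and persistent GINS as probable failed activation, confirming that CDC-45 accompanies it.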